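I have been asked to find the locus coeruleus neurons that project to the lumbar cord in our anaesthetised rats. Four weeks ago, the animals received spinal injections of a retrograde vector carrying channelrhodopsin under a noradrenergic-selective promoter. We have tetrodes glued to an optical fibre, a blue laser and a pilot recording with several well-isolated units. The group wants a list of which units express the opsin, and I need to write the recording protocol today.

My main decision is what earns a tag, and it should be increased firing during long pulses. Demanding prompt spikes after brief flashes could lose a third to a half of the light-excited cells.

These neurons charge slowly, and retrograde labelling gives small photocurrents. Latency is roughly −τ ln(1 − ΔV/(IR)). With a 36 ms time constant, 220 MΩ resistance and 10 mV to threshold, 300 pA takes 6 ms, but 60 pA takes 50 ms. Timing rules guard against synaptic excitation, yet activating these cells appears to inhibit their untransduced neighbours. A late responder probably just has less opsin.

At each site I will do the following.

1. I will search ventrally with light, since spinally projecting cells may be silent, and record two minutes of baseline. I expect broad spikes and a burst followed by a pause after contralateral hindpaw pinch.
2. I will give twenty 1 s pulses at about 20 mW, 20 s apart, waiting longer if firing has not recovered.
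3. I will compare each pulse's spike count with the preceding second. A consistent rise (paired permutation test, p < 0.01) with matching evoked and spontaneous waveforms earns the tag.
4. I will call unaffected or inhibited units untagged if nearby responses confirm illumination, although they may still project to the cord. Only poor isolation, inconsistency or doubtful light delivery makes a unit ambiguous.
5. I will give twenty pulses each of 5, 20, 100 and 200 ms, 4 s apart, and report latency, jitter and spike probability without withdrawing any tags.

I should pilot the repeats, spacing and threshold, then fix them. The case against indirect excitation comes from young rat slices, the loss estimate is rough, and other labs' results are mixed. I will therefore check that expression is confined to dopamine β-hydroxylase-positive cells, run opsin-free controls and collision-test critical units from the cord.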